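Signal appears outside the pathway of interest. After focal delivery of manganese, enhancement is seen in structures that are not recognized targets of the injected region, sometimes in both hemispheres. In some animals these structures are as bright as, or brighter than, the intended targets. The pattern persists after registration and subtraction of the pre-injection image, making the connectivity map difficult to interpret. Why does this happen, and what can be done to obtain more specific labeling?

Most likely, manganese has leaked into the cerebrospinal fluid, which carries it to both hemispheres regardless of connectivity. Subtraction cannot remove this because the uptake is real. The causes to consider, likeliest first, are these:

1. Reflux or ventricular puncture brightens the ventricular lining, hippocampus and brain surface. Use a fine glass pipette, avoid the ventricles, inject about 10 to 20 nL of 100 mM over five minutes, and wait ten minutes before withdrawing.
2. Excess manganese enters the blood, symmetrically enhancing the pituitary, choroid plexus and olfactory bulbs. Reduce the dose.
3. Transsynaptic transport labels second-order targets, including contralateral ones, after the direct targets. After a small injection into mouse cortex, these may outshine direct targets by 24 hours, since the latter can fade as the injection site empties. Scan earlier, at around 6 to 12 hours.
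4. Coil position or scaling differences produce broad gradients that survive subtraction. Apply bias correction and normalize to muscle, or use T1 mapping.

To separate these, scan a few animals at 1, 6 and 24 hours. Early ventricular or surface signal indicates leakage, late signal in connected nuclei suggests transsynaptic spread without proving it, and similar changes after saline point to artifact. In existing data, check whether the worst animals had tracks nearest a ventricle, and exclude leaks by a fixed rule.

If ambiguity remains, co-inject an anterograde tracer such as biotinylated dextran amine, since some bilateral labeling may reflect real projections.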